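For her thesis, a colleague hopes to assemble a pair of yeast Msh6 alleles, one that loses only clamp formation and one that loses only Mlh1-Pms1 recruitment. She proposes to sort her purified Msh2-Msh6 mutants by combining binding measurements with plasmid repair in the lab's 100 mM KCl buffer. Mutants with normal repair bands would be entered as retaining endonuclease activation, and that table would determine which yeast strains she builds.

A mutant can repair normally at 100 mM KCl and still be defective in repair and Mlh1-Pms1 activation at 140 mM, where wild type works. Msh2-Msh6-S1036P does this, though it stands alone as an example. Her table would list it as retaining activation and misdirect her choice of strains.

Before sorting, she should match total KCl across tubes, including salt brought in with proteins and dilutions. She should then compare each mutant with wild type at 100 and 140 mM, both for repair, with a background lacking Mlh1-Pms1, and for nicking, by denaturing gel and Southern blot. If wild type falls too, she should try an intermediate concentration.

Will this reliably reveal every defective allele? It will not. Clamp-deficient G1142D supports repair at 100 mM and nicking at 140 mM, yet is repair-defective in cells, so her strains will still need testing.

She should enter mutants that alone drop at 140 mM as salt-sensitive, credit activation to those matching wild type throughout, note the KCl totals, and choose her alleles from that revised table.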